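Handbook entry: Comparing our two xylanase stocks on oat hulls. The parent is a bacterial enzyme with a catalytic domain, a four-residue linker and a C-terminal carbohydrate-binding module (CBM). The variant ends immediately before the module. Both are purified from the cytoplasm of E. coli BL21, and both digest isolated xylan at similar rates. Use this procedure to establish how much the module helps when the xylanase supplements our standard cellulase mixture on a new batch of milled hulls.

A dose comparison between a parent and a deletion reflects both what was removed and what was left exposed. When a long glycosylated linker remains, it can handicap the variant on biomass and inflate the module's apparent value. Such enzymes call for an additional construct without the linker, ending a few residues past the last catalytic helix to protect stability. The penalty has not appeared consistently across laboratories, so check it that way whenever you work with one.

Our linker has only four residues, and this host does not glycosylate it. The existing pair is sufficient.

1. Determine the molar concentration of each stock, and dose on that basis. Equal masses would supply more molecules of the smaller protein, and activity units would conceal catalytic differences.

2. Measure both melting temperatures, and choose an incubation temperature well below the lower. Otherwise, unfolding could be mistaken for loss of binding.

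3. Confirm molar activity on isolated xylan. This catches a stock that has deteriorated in storage.

4. Add each xylanase to a constant amount of cellulase and hulls, covering at least a hundredfold dose range in replicate. Include cellulase-only tubes for the baseline, and space low doses closely because the response changes fastest there.

5. Stop all tubes at the same time, and interpolate the dose D at which each protein reaches a chosen glucose yield. Matching yields shows how much of one enzyme replaces the other.

6. Calculate D(variant)/D(parent) at several yields, with an uncertainty for each. Near the plateau, small glucose errors produce large shifts in this ratio.

7. Record the ratio as the module's benefit, together with the solids loading, conversion and cellulase mixture. The benefit can shrink in thicker slurries, so use the loading at which the result will be applied.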